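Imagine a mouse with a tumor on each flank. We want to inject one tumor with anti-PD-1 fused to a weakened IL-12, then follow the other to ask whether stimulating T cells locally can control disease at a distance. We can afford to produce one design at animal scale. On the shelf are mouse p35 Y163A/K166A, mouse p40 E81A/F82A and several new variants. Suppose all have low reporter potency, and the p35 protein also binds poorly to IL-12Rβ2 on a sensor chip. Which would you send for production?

Many of you will pick p35, since it seems to have a binding defect that an antibody could make good. But put that protein on cells and it binds well. Fuse it to anti-PD-1, and on PD-1-positive reporters you gain essentially nothing. The p40 mutant binds cells very poorly, and targeting makes it much more potent. We call this cis rescue, meaning restored activity on the cell where the antibody anchors. The likely explanation is that an antibody supplies attachment, which helps little when attachment is already there.

Think about what that means for our second tumor. If it keeps growing, you might blame the biology of distant immunity when your targeting never boosted IL-12 activity at all.

So the first and largest decision is to take p40 E81A/F82A. The p35 failure is established only on reporters, but p40 rescue extends to activated primary CD8 T cells. Aim it at cells that respond to IL-12 and carry plenty of PD-1. The advantage vanishes if PD-1 is missing or blocked, so keep competing PD-1 antibodies out of that treatment arm.

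What if you want to pursue the new variants? Begin by comparing each with wild type by flow cytometry, on intact cells with the complete receptor. Leave the targeting antibody off, because its grip on PD-1 would conceal differences between the cytokines.

Next, move to the front those with greatly reduced binding and some remaining signal. No anchor can revive a cytokine that cannot signal. For new mutations, binding is not a proven predictor, so keep the others in reserve.

Finally, before accepting or dropping a variant, titrate its anti-PD-1 fusion alongside a matched irrelevant-antibody fusion on responsive, PD-1-positive cells, reaching doses that signal. A clear shift toward lower doses is rescue. Superimposed curves mean none on those cells.

For our two-tumor experiment, the p40 fusion goes to production.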